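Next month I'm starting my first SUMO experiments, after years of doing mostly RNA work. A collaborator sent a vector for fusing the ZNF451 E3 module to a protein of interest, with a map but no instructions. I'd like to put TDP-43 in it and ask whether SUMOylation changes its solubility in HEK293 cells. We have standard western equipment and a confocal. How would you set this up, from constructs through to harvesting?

Sequence the vector first, then make three constructs with the same small tag: TDP-43 alone, the active fusion, and a fusion with both of the module's SUMO-interacting motifs mutated (ask your collaborator for this), as single mutants can stay partly active in cells. The double mutant is your key comparison, since fusion alone can change solubility. Use a flexible linker and pilot both orientations.

Overexpressed TDP-43 aggregates, so titrate 100 to 500 ng plasmid per six-well well, aiming for near-endogenous levels. Harvest at 24 to 48 hours, with and without 0.5 mM sodium arsenite for the final hour. Leave out the proteasome inhibitor MG132, which can lower modification by this module, probably by draining free SUMO2/3. The module may not behave this way everywhere, so check one pilot well with MG132, and confirm that your mutant is inactive.

SUMO proteases are your new RNases, so add fresh 20 mM N-ethylmaleimide to wash and lysis buffers. First lyse one well in hot SDS and look for bands spaced 15 to 20 kDa above the fusion. Confirm them by diluting to 0.1% SDS, immunoprecipitating and blotting for SUMO2/3, which this module prefers. If they're weak, cotransfect SUMO2.

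For solubility, lyse in RIPA with Benzonase and magnesium, save an input, and spin at 20,000 g for 30 minutes at 4 °C. Keep digestion identical, since RNA loss affects TDP-43 solubility. Wash the pellet and dissolve it in 8 M urea without heating. Blot equal cell equivalents across three independent experiments, counting the shifted bands too, and check localisation on parallel coverslips.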